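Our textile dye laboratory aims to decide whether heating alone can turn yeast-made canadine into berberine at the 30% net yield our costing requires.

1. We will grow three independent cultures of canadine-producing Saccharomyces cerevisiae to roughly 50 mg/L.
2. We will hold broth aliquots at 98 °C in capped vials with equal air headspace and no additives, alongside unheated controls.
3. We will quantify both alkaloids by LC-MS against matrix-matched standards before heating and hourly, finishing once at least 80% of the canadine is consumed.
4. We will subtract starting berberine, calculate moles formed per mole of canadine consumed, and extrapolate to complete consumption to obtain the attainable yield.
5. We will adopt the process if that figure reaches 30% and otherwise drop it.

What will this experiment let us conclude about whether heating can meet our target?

Turning canadine into berberine removes four hydrogens, so I am looking at an oxidation that probably passes through a partly oxidized intermediate, such as dihydroberberine or its iminium form. Canadine can therefore disappear well before the corresponding berberine appears.

I first wonder whether capped vials hold enough oxygen. At 50 mg/L, canadine is about 0.15 micromoles per millilitre, while a millilitre of air holds nearly nine micromoles of oxygen. The broth will consume some, but with reasonable headspace I doubt supply is limiting. Berberine made during growth cannot inflate the result, because it is subtracted. The unheated controls cover conversion that needs no heat, and matrix-matched standards address ion suppression.

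What I cannot dismiss is the extrapolation in step 4. It assumes that berberine formed per canadine consumed stays constant. Measuring only those two compounds, I cannot tell whether missing material has been destroyed or is waiting as an intermediate. Suppose 100 parts of canadine have become 20 of canadine, 16 of berberine and 64 of something else. The outline predicts a 20% yield and drops the process. Yet if just a quarter of those 64 parts went on to berberine, the yield would reach 32%. The error could also run the other way if berberine degrades during longer heating. Hourly samples might reveal a drifting ratio, but would not establish where it ends.

As written, then, the experiment can show success if net berberine actually reaches 30% of starting canadine, but a low extrapolated figure cannot show that heating fails. I am confident of that limit, though unsure how much intermediate will accumulate in this broth.

I would keep the setup and change the stopping rule, heating until berberine itself levels off or falls, even if the canadine is long gone. Each time point should have its own sealed vial so that sampling does not refresh the air. I would then divide the highest net berberine by starting canadine, in moles, and adopt the process if that measured yield reaches 30% across the three cultures.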